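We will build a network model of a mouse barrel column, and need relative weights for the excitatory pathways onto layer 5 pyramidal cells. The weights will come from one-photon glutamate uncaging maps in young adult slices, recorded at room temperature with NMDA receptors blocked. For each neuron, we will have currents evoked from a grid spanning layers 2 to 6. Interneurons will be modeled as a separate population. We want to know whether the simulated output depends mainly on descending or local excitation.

Every neuron will be mapped with and without silencing of parvalbumin (PV) interneurons, and the model will be run on both sets of weights. Uncaging recruits fast PV inhibition, and ordinary maps lack roughly a third of the layer 2/3 and layer 4 input seen during silencing. The loss differs between layers, so normalizing to total input will not remove it. Our model could therefore understate descending excitation.

PV-Cre mice will receive Cre-dependent eNpHR3.0 virus 2–4 weeks before recording, and we will verify expression across the grid. On alternate trials, full-field 593 nm light will run from 7 ms before to 60 ms after the flash, at an intensity that abolishes evoked spikes in labeled PV cells. We will sum excitatory currents beginning at 3–25 ms, subtract expected spontaneous activity, and tabulate each layer under both conditions.

Whether the silenced weights are closer to true connectivity is unsettled, since additional spikes per cell or a broader excitation area could also enlarge them. We will report both simulations and call a pathway dominant only if it leads in both.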